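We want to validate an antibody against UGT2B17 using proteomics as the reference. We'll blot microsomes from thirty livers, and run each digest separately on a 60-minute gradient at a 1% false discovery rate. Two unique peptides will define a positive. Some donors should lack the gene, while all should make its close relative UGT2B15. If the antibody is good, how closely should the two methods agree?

Your reference treats minimal detection as proof that a particular family member is present. Yet where proteins resemble each other closely, a few exclusive peptides can be reported from samples with no corresponding gene. Nobody has established why, although carryover and wrongly assigned spectra are candidates. Your false discovery threshold applies to the dataset as a whole and won't guarantee these particular matches.

If your lab has this background, the disagreement will run one way. Some deleted donors will be positive by mass spectrometry and blank on the blot. You would rate the antibody as insensitive just where it was right, and one that cross-reacted with UGT2B15 might even score better. I can't predict how often, since some labs see no background.

Build the reference from coverage and abundance before looking at the blots. Discard shared peptides, and count as scorable every residue covered by the remainder in at least one liver. Plot each liver's percentage of those residues against its mean count for non-overlapping exclusive peptides, including a genotyped negative if you can. Look for two clusters and divide them at the gap. Livers with substantial signal almost throughout are positives, whereas those with a few dim, scattered peptides are probable negatives, even if they pass the two-peptide rule. Sequence a few of each, and leave intermediate livers out when calculating agreement.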